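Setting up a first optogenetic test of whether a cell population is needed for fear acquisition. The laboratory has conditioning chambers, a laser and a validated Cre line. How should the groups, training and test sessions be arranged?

Inhibit the cells during training and test with the laser off, comparing opsin mice with fluorophore controls that receive identical light.

1. Randomize Cre-positive littermates to a Cre-dependent inhibitory opsin or fluorophore-only virus, balancing sex and cage. About 12 to 15 per group is a reasonable start, allowing for missed placements. Match the opsin to the laser: stGtACR2 for blue, ArchT for green, or Jaws for red.

2. Implant fibers about 0.2 to 0.4 mm above the target, bilaterally for paired structures, and allow three to four weeks for expression. Confirm inhibition in a few pilot mice, ideally by recording. Handle and habituate the mice to tethering for three to five days.

3. On day 1, give a three-minute baseline in context A, then three 30 s tones, each ending with a 2 s shock of about 0.5 mA, spaced 60 to 120 s apart. Pilot this to give 50 to 70% recall freezing, since overtraining can hide a deficit.

4. Deliver continuous light from just before each tone until a few seconds after the shock. Start around 3 to 5 mW at the tip for stGtACR2 or 10 mW for the pumps, ramping down to limit rebound. Shield the connectors so that light neither cues the mouse nor disrupts video scoring.

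5. On day 2, test context memory for five minutes in A. On day 3, test tone memory in a chamber with different walls, floor and odor, using a three-minute baseline and four tones. Keep mice tethered for both.

6. Recall can come to depend on the inhibition present during training. This varies by circuit and test context, so check with light off, on and off (two, three and two minutes) in both A and a novel context. Counterbalance context order and whether this precedes step 5.

7. Score blind, check that shock reactions are similar, and verify expression and placement against exclusion criteria set beforehand.

Lower recall in opsin mice with and without light supports a role in acquisition, whereas lower freezing only during illumination suggests an effect on performance. Freezing restored by light in either context suggests a memory formed, provided opsin mice trained without light show no rise. If you find a deficit, add a group illuminated between trials to test timing, and retrain without light to show that the mice can still learn.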